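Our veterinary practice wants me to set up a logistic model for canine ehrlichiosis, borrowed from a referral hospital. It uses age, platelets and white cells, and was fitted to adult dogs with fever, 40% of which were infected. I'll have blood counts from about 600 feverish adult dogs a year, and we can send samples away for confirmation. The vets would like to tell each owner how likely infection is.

A probability depends on how common infection is among our dogs, so I need that number first. I could infer it from the scores by expectation-maximisation or by averaging them. Both can miss badly when a blood-count model changes clinics, as happens with human dengue. Neither that error nor the benefit of correcting for prevalence is established for dogs, so I'll get diagnoses and test the correction here.

I'll send samples from consecutive eligible dogs, whatever their scores. The number needed for a 95% margin d is 3.84π(1 − π)/d², where π is the infected fraction, so about 100 dogs will give ±10 percentage points.

On at least that many, I'll compare the original predictions p with my first candidate, logit(q) = logit(p) + logit(π) − logit(0.40), where logit(x) = ln[x/(1 − x)]. I'll split the dogs into five groups and adjust each using π from the other four. Then I'll total the deviance (−2 × log-likelihood) and plot predicted against observed infection rates. The vets get q only if deviance drops, and if the plot is still off, I'll first try refitting the intercept and slope on logit(p).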